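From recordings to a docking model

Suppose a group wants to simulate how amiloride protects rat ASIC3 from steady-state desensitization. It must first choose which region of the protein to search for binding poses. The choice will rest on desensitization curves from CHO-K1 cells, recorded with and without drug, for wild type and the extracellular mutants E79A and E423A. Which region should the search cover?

Both mutations abolish amiloride's acidic shift, which invites a search confined to their surroundings. However, both also move the drug-free midpoint about half to one pH unit alkaline. Altered gating could therefore explain the loss with binding intact.

Voltage supplies evidence that requires no mutation. Measure the wild-type shift with 1 mM amiloride at −70 and +50 mV, using unchanged calcium and pipette solutions. Although an extracellular effect is ordinarily expected to withstand depolarization, this shift falls from around half a unit to about a tenth with internal sodium. How much the sodium matters remains open.

Next examine the pore mutant G445C, coexpressed 10:1 with wild type. It preserves the baseline midpoint but, like depolarization, weakens block and nearly eliminates the shift. That agreement makes pore dependence probable, although this mutant may have gating defects of its own. Neither test distinguishes binding in the pore from binding at a coupled site.

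If the shift fades with voltage, include the pore in the search, and do not impose E79 or E423 as required contacts.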